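One millimetre taken off an arena's height makes fruit flies easier to track, but also changes their routes and encounters. Females alter their walking more than males do, probably because they are larger and have less room to spare.

An even smaller change matters when simulating liquid in a shaken flask. A faint crease in the wall depresses the crest and gives it a false shoulder, probably by disrupting the passing liquid. These systems share a pattern, in which motion responds disproportionately to its boundaries.

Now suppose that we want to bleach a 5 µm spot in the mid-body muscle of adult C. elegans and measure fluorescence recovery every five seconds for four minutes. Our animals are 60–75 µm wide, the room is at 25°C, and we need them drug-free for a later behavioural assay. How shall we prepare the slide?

We are about to build another enclosure, so its exact dimensions may govern what moves within it. The coverslip is our lid, and an error as easy to overlook as that crease could let unbleached muscle slide into the measured spot. We would report falsely rapid recovery. The flies need more room, but our worms need less.

How much less has to be measured. In 30% Pluronic F127 gel, expect roughly 120 µm of movement per frame without compression, and 24 µm with 40 µm spacers. Flattening adults to half their diameter or slightly less leaves 1–2 µm, and is well tolerated for a session this short.

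So stir 30 µm polystyrene beads into cold 30% w/v F127, press the coverslip onto one layer within two minutes, and let it set. Since this may not hold in every lab, film several animals first and confirm that a mid-body landmark stays within a couple of microns before you bleach.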